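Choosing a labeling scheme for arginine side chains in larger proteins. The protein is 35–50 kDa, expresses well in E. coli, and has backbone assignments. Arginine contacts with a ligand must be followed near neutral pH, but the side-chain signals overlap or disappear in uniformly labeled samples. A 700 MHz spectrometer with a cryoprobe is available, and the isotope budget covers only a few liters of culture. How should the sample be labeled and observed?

I'd add 13C/15N arginine to otherwise unlabeled M9, at 150 mg/L an hour before induction, and record carbon-detected Nε/Cζ correlations. These survive the solvent exchange that erases Hε signals at neutral pH. To save label, shrink the culture, since incorporation can fall steeply below roughly 80 mg/L of free arginine. That threshold may not hold everywhere, so check a small culture by intact mass first. Keep induction to about four hours to limit scrambling.

Aim for at least 0.5 mM protein and overnight acquisitions, centered near 85 ppm in nitrogen and 160 ppm in carbon. Check that your probe has a cooled carbon preamplifier.

Try a quick Hε/Nε HSQC too, at pH 6.5 and 15 °C, since ligand contacts often slow exchange enough to reveal peaks. If carbon sensitivity is inadequate, follow Cδ/Hδ correlations, ideally in a deuterated background, accepting more overlap.

Assign responding peaks with arginine-to-lysine mutants, since transfers from the backbone often fail at this size.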